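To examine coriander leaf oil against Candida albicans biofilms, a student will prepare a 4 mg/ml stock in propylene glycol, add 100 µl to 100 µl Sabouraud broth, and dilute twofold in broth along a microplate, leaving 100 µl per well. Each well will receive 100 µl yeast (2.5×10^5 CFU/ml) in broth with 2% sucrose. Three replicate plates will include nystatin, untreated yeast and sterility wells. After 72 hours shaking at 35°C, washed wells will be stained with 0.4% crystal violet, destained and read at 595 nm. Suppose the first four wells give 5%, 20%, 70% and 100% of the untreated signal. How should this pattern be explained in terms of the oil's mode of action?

The pattern cannot be assigned to any action of the oil, because the propylene glycol could produce much or all of it.

The stock is diluted twofold in broth and twofold again by the inoculum. The first four wells therefore contain 1,000, 500, 250 and 125 µg/ml oil, together with 25%, 12.5%, 6.25% and about 3.1% propylene glycol. This solvent inhibits yeast growth at roughly 10% to 20% and can slow it at lower levels, so the signal recovers just where solvent inhibition would be expected to fade. None of the nystatin, untreated or sterility wells separates these effects.

The student should run a matching propylene glycol series without oil, and preferably use a more concentrated stock so that the solvent can be held at about 1% in every well. Only inhibition beyond the matched vehicle can be credited to the oil. Even then, crystal violet measures attached biomass, so a lower signal would not distinguish reduced growth from impaired adhesion or establish a mechanism.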